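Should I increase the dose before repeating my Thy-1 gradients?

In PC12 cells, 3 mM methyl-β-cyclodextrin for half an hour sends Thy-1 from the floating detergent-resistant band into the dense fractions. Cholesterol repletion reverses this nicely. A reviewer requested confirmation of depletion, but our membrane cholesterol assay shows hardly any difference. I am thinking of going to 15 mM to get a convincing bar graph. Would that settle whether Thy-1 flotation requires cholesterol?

Best answer: Keep your dose and widen the lipid analysis. A gentle treatment can remove phosphatidylcholine and sphingolipids without visibly lowering bulk cholesterol, and repletion may reorder membranes that still lack them. A harsher dose won't explain your original shift. Published experience is inconsistent, and bulk assays can miss plasma membrane losses, so find out what happens in your cultures.

Alongside the gradients, run vehicle, treated, repleted and time-matched recovery dishes in three or more independent experiments. Spin detergent-free postnuclear supernatants for one hour at 100,000 × g. Measure protein, cholesterol, total Thy-1 and flotillin in the pellets. Extract with chloroform and methanol, and quantify phosphatidylcholine and sphingolipids by thin-layer chromatography with standards and linear-range densitometry. Normalize each lipid to protein, then take 1 − treated/vehicle.

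If cholesterol is the only loss, and repletion brings it and flotation back to control, your interpretation is supported. If other classes decline, tell the reviewer the shift is cyclodextrin-sensitive and reversed by cholesterol loading. Cholesterol overshoot or persistently low sphingolipids after repletion could indicate compensation. Then see whether reducing cholesterol synthesis also moves Thy-1.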